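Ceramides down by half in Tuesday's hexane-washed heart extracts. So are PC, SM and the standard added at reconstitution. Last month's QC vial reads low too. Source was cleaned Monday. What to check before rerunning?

Check the instrument first, especially anything disturbed during Monday's source cleaning. The hexane wash cannot remove a standard added at reconstitution or affect last month's QC, so hold off on re-extracting. Work out the analyte-to-standard ratios now: if they match earlier runs, this is a general loss of signal and Tuesday's data may be usable.

The likeliest cause is source reassembly. Compare probe position and needle protrusion with their usual settings, check that the cone or transfer tube is properly seated, and look for a steady spray. Confirm that vacuum, gas flows, temperatures and voltages match a good run and that the right tune file is loaded. Then check mass calibration, since a shift can cost signal with narrow windows.

Next is reduced sample delivery, from a leaking fitting reconnected on Monday or an autosampler drawing short. Inspect the connections between column and source, compare pressure traces and retention times, and purge the syringe. A leak after the column can leave both pressure and retention looking normal. Third is suppression from cleaning residue or a new mobile phase, which usually shows as unfamiliar background ions or changed adduct ratios. Flush and replace the solvents, checking the ammonium additive.

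The quickest way to separate these is to infuse tuning solution directly and compare it with a record from before the cleaning. Low signal points to the source or calibration. Normal signal points to the LC side, so follow with a fresh neat standard through the column, which also avoids relying on an aged QC. If infusion stays low after reseating and calibrating, call service with the before and after tune reports.

Keep the extracts capped at −20 °C or colder meanwhile, then warm and vortex them before injection. Rerun once several standard injections are stable and within about 20% of their usual area, starting with the QC and one heart extract. Pay particular attention to minor ceramides, which may have fallen below the quantitation limit on Tuesday.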